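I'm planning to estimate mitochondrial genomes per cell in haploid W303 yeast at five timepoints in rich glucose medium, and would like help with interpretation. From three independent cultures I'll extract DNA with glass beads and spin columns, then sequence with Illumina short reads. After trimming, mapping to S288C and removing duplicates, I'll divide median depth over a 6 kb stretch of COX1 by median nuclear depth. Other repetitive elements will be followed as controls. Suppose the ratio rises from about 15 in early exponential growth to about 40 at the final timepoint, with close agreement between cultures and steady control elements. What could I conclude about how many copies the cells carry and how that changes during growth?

Shotgun sequencing samples DNA roughly in proportion to its abundance. Median nuclear depth represents one copy per haploid genome, so dividing COX1 depth by it estimates mitochondrial genomes per nuclear genome.

Yeast mitochondrial DNA is very AT-rich, which raises the question of whether its depth can be trusted. The worst coverage falls in the extremely AT-rich intergenic regions and the repetitive GC clusters. Your COX1 window largely avoids these, and a median over 6 kb is insensitive to local dips. Some underrepresentation may remain, making the absolute numbers approximate, but the same sequence prepared in the same way should carry about the same bias at every timepoint, so it cancels from the fold change. To create your result, that bias would have to shift nearly threefold with culture age in all three cultures, which is implausible with consistent library preparation.

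You could therefore conclude that mitochondrial DNA rises from roughly 15 to roughly 40 copies per haploid nuclear genome, an increase of about 2.7-fold. Agreement between cultures shows that the change is reproducible, and the steady control elements argue against a general shift in how multicopy DNA is counted. Both values are reasonable for yeast, and the direction fits release from glucose repression as the cultures use up their sugar and turn to respiration.

To express this per cell, multiply by the average nuclear DNA content. An exponentially growing haploid population, with many cells in S or G2, averages roughly 1.5 genomes per cell, while a culture approaching stationary phase is closer to one. As a rough estimate, your cells would carry 20 to 25 mitochondrial genomes early and 40 to 45 late, if growth has largely stopped by then. That is about a doubling per cell as the culture matures.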